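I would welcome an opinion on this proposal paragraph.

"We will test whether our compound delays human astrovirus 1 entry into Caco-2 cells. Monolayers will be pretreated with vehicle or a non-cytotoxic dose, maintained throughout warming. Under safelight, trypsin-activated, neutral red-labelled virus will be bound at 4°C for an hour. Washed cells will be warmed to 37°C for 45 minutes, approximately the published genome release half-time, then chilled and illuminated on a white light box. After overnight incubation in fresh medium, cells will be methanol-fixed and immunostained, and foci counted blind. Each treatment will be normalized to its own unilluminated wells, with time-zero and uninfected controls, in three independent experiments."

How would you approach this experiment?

I would start with whether an assay built around poliovirus transfers to astrovirus. It needs dye to be trapped near the RNA during assembly, so that light inactivates the virus until the genome leaves the capsid. Astrovirus is also a small, non-enveloped, positive-strand RNA virus assembled in the cytoplasm, so the same chemistry should apply. Poor labelling, or dye leakage after trypsin activation, would leave light-resistant virus from the outset, which the time-zero control would expose.

Next I wonder whether overnight foci reflect the original entry events. Astrovirus progeny need extracellular proteolysis to become efficiently infectious. The inoculum is already activated and no trypsin is specified afterwards, so secondary spread should be limited. Caco-2 cells are permissive, and immunostaining avoids any need for plaques.

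The compound could reduce binding or later replication and so mimic an entry effect. However, those losses should also occur in its unilluminated wells and largely cancel on normalization. It could conceivably shield the dye from light or be phototoxic, but nothing given suggests that it absorbs visible light, so I would not add work for that.

Timing is my remaining question. A single late reading could miss a delay because treated virus would have caught up. Sampling near the half-time puts the measurement where slower release should clearly lower the light-resistant fraction. The half-time may differ somewhat in your cells, but the vehicle ratio will show whether 45 minutes falls within the useful range. Cold binding synchronizes the start, and chilling limits further release during illumination. A lower ratio would not identify which step up to genome release is affected, but the proposal does not claim that.

I would go ahead as planned. I am fairly confident that the risk of a misleading result is low, because the assay suits this virus and the existing controls would reveal the likeliest failures.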